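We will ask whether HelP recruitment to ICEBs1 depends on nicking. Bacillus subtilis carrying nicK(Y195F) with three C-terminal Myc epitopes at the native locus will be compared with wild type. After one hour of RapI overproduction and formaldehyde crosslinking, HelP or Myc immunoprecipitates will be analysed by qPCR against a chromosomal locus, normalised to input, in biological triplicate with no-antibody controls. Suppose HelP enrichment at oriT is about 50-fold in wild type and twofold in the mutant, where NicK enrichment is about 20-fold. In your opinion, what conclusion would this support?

Besides the ability to nick, the strains differ in element copy number, potentially in HelP abundance, and in the tag on NicK. Each must be weighed against a 25-fold fall in enrichment that ends close to background.

The wild-type element replicates, whereas the mutant element cannot. The additional oriT DNA appears in both precipitate and input, so that difference cancels. Extra helP gene copies could also raise the amount of HelP protein, which input normalisation would not correct. However, a dosage difference of a few fold is unlikely to remove almost all binding. The helP gene lies upstream of nicK, so the alteration should not disrupt its expression, and the NicK signal shows that the operon was induced. A HelP immunoblot would check the remaining difference.

The tag does not cancel, because only the mutant carries it. Its most obvious harms would be to destabilise NicK or prevent DNA binding, but 20-fold enrichment shows that the protein is made and reaches oriT. Any effect of the tag on catalysis is immaterial in a protein already lacking its catalytic tyrosine. To reverse the interpretation, HelP would have to be recruited by NicK without nicking, through a contact that the small tag almost completely blocks while sparing DNA binding. That is possible but considerably less likely than a requirement for the nick. A strain carrying tagged, catalytically active NicK would close this gap.

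The result would support the conclusion that efficient HelP association with oriT requires nicking by NicK, and that NicK binding alone is insufficient. It would not distinguish recruitment to the nicked complex itself from binding to single-stranded DNA exposed by subsequent unwinding. The residual twofold signal is too small to establish nick-independent binding, and the 20-fold and 50-fold values cannot be compared as occupancies because they come from different antibodies.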